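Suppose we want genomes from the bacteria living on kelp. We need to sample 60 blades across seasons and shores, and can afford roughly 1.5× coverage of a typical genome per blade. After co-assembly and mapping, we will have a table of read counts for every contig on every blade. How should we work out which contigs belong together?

A quick MaxBin run risks misgrouping contigs, since thinly divided reads reduce its accuracy in simulations.

Reads land randomly, in proportion to contig length and genome abundance. Conditioning on a contig's total cancels length, leaving multinomial counts x_ij across blades j, with genome-specific proportions a_kj. For bin weights π_k, Bayes' rule gives membership q_ik ∝ π_k ∏_j a_kj^x_ij. MetaGen fits this, separating genomes whose proportions differ.

Labs' results conflict, so simulate this design. MaxBin winning across seeds would change my choice. Failing that, use MetaGen.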